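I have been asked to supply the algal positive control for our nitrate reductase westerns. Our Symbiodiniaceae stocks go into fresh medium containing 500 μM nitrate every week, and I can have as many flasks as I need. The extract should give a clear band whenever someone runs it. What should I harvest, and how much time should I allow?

My instinct is to spin down the healthiest flask. But cultures kept like ours can grow exponentially and show little or no nitrate reductase (NR). I would be handing out a control whose empty lane couldn't tell anyone that the blot had failed, or that the cells weren't using nitrate.

So I need four days in nitrogen-free f/2, followed by 500 μM nitrate with no ammonium, under 150 μmol photons per square metre per second. I'll pellet cells directly from that medium at three and six hours.

Does the strain matter? This works in *Breviolum minutum* SSB01 and *Symbiodinium microadriaticum* RSStyP-A. For anything else, I'll split three cultures into routine and treated halves, harvest together, and blot equal protein with purified plant NR and a cytochrome f loading control. Clear bands near 110 kDa only after treatment would settle my choice, though not explain the difference. Repeatedly clear routine bands would let me skip starvation. Two blank sets would send me back over the blot, extraction, antibody and induction.

I'll begin starvation on Monday and harvest on Friday.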